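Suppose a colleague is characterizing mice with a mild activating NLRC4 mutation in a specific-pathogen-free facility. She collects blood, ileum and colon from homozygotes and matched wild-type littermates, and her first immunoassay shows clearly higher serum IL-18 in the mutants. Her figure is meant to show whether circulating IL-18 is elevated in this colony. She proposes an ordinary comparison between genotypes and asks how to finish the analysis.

Her comparison is the right one. Housing becomes a concern when someone finds similar mature IL-18 in whole intestine from colonized animals and concludes that a mild mutation cannot raise it. Such a line can still show an intestinal excess when germ-free, where wild types have hardly any. Her figure concerns serum, however, and the difference is already clear in colonized littermates. Months of rederivation would add nothing to that claim.

She should check that the readings fall within the standard curve, correct for dilution, and average replicate wells to obtain one concentration per mouse. She should then plot every animal and estimate the genotype difference with a confidence interval, accounting for litter and sex. A log scale is reasonable if the spread grows with concentration.

The legend should give age, sex and housing, and should describe the finding as higher circulating IL-18 without assigning it a tissue source. She can complete the figure with the littermates she has.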